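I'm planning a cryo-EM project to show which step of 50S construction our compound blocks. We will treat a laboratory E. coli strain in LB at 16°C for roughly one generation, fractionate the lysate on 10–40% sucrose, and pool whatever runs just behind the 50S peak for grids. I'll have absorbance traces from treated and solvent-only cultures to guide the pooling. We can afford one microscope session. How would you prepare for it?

Put a culture treated with a cell-wall antibiotic beside yours before choosing any fractions. Vancomycin doesn't target ribosomes, yet it gives E. coli an unidentified particle near 40S after about one untreated doubling. That is known from just one condition at 15°C, so check yours. Otherwise, you could solve a structure that says nothing about your compound's target.

Include solvent and a translation inhibitor too, matching drug doses as multiples of MICs measured at 16°C. In a pilot, add [14C]-uridine at dosing and collect counts and A260 early and at one doubling. If vancomycin matches your late peak, see whether the early harvest separates them.

Next, use primer extension and mass spectrometry against equivalent solvent fractions, looking for unprocessed 23S rRNA, DeaD and a shortage of late proteins. Wash out the compound and chase with 1000-fold excess unlabeled uridine, alongside a solvent chase. Productive precursors mature, but a lingering peak settles nothing. Whether these assays tell vancomycin's particle from a precursor is unknown.

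Book the microscope once controls, composition and chase agree, and reserve any claim of direct inhibition until translation, including ribosomal protein synthesis, proves intact.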